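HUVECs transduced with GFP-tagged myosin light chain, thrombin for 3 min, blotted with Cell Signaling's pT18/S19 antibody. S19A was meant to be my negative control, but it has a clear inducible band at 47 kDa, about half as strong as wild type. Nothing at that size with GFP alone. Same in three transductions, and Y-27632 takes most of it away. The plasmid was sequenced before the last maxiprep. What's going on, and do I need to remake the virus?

Most likely your S19A is being phosphorylated on Thr18, and the antibody is recognizing that single phosphate. I wouldn't remake the virus. On blots, Cell Signaling's pT18/S19 antibody (#3674) detects S19A carrying only phospho-Thr18, so expect bands for wild type and S19A, but not T18A or T18A/S19A. It looks diphospho-specific in native lysates, probably because singly phosphorylated light chain there mostly carries phospho-Ser19. Thrombin activates ROCK, which can phosphorylate Thr18 without Ser19. The size, clean GFP lane and Y-27632 response all fit.

Wild-type contamination or a swap is less likely, but worth excluding since your sequencing predates the maxiprep. Three transductions from the same DNA or virus would all share that problem, and wild type would respond to Y-27632 too.

The quickest check is to run your existing lysates with a pSer19-specific antibody, plus GFP to compare expression. Wild type should give a 47 kDa phospho band and S19A should not. Use wild type as your positive control, since overexpression can suppress endogenous light chain at about 20 kDa. Send the current maxiprep for sequencing at the same time, and inspect the trace for mixed peaks at the mutation. Check that the intended serine was changed, because conventional numbering omits the initiator methionine.

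If the sequence is clean and the pSer19 band is absent, keep the virus. If the plasmid is mixed or wrong, retransform, sequence a single colony and remake it. If the plasmid is clean but the pSer19 band appears, amplify the insert from transduced cells using one primer in GFP and sequence that to catch a virus mix-up. To confirm that your band carries one phosphate, run Phos-tag gels and probe parallel blots for GFP and pT18/S19. After thrombin, expect two shifted GFP bands for wild type and one for S19A, with the mutant's pT18/S19 signal at that singly phosphorylated position.

For a proper negative control, make T18A/S19A, which is also the mutant you need if the aim is to block activation, since either single mutant can still support actin bundling and barrier disruption. Meanwhile, lambda phosphatase treatment of a duplicate membrane will confirm that the signal depends on phosphate. Don't use immunofluorescence to settle this, because the same antibody may barely stain S19A cells even when Thr18 is phosphorylated.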